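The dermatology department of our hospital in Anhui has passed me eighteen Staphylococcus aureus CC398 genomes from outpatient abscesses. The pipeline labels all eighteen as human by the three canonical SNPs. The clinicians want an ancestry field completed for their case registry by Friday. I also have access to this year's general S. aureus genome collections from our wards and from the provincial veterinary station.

A human call at these SNPs tells me only that an isolate is outside the classic livestock lineage. China has another animal-adapted clade, which includes pig MRSA and gives that same call. If I copy the pipeline's labels, I could hide livestock ancestry in some of these patients.

My first and most important job is to gather Chinese animal CC398 genomes. I must keep the methicillin-susceptible ones, or I will discard most of the clade I need to see. I will add regional farm workers and patients, plus international references.

Next I will align the core genomes, mask recombination and build a tree with branch support. The SNPs will serve only to locate the classic livestock clade, where I expect tet(M). Across all branches I will plot host, SCCmec, resistance genes, scn, chp and sak.

Then I can fill in the field. An isolate firmly among the Chinese animal genomes, lacking a complete immune evasion cluster, gets "regional livestock". I would be reassured by tet(L) with erm(B) and aac(6')-aph(2''), perhaps fexA, or a cassette partly resembling type IX. One among human isolates, generally with immune evasion genes, gets "human-associated", and a truncated type V cassette would fit hospital MRSA. Other placements get "unresolved".

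I can derive local markers from the two contemporaneous collections. I will keep genes found in at least 70% of both isolates and sequence types in one setting, and under 30% of both in the other. Counting sequence types limits the influence of one clone, although farm markers may still largely reflect CC9.

Finally, I will check that hosts and genes agree across each clade. No gene decides alone, especially aac(6')-aph(2''), which is common in hospital ST239 and ST5. Farm CC398 sampling is sparse, so I cannot predict how many labels will change. My covering note will say that livestock ancestry does not prove animal exposure.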